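A hasty reader would take a small gadolinium-blocked current to mean that a neuron has little sodium leak. Yet lowering external calcium and magnesium, which enlarges the leak, appears also to recruit an unidentified opposing current. Gadolinium blocks both, and near resting voltage they partly cancel. In general, a blocker's second action can conceal the process it was chosen to expose.

Consider a case from cell biology.

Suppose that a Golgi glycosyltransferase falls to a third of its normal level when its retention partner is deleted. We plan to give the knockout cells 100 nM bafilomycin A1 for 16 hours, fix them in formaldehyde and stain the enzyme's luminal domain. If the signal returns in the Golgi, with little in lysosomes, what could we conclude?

Here too, one drug reaches two processes that push the readout in opposite directions, so a small net change may hide a large flow. Halting digestion raises lysosomal signal, whereas halting delivery lowers it. Bafilomycin neutralises the Golgi too, and prolonged exposure can rescue the enzyme there, probably by blocking exit. The image would therefore neither establish normal retention nor exclude lysosomal degradation.

The electrophysiologist can move to a voltage where interference is slight, but here we change the treatment. Isolate lysosomes without bafilomycin from wild-type and knockout cells, each with and without 24 hours of E64d, leupeptin and pepstatin A. Blot for the enzyme and its fragments, preferably through a cytosolic tail tag, because the luminal epitope may be digested. Excess enzyme with fragments in knockout lysosomes supports delivery. If the untreated signal is low, see whether the inhibitors raise it. Failure to do so remains inconclusive.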